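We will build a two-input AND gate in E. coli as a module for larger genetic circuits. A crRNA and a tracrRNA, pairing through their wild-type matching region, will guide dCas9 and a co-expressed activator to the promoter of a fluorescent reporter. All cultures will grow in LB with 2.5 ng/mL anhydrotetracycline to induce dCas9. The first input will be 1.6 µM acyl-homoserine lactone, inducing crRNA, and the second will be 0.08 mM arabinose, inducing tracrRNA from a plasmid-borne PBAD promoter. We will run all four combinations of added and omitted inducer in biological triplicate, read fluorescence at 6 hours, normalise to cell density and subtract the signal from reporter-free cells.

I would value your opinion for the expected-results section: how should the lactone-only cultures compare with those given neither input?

Expect the lactone-only cultures to be brighter than those given neither input, possibly reaching a substantial fraction of the signal with both. I would not predict a clean off state for this combination, although the size of the leak has to be measured.

The question is whether omitting arabinose really removes tracrRNA. PBAD is considered tight, but it still has basal activity, which is multiplied by plasmid copy number, and your LB has no added glucose to repress it. Its reputation also comes largely from protein expression, where weak translation can hide a few stray transcripts. Here the transcript is itself the working product.

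For that leak to matter, a small amount of tracrRNA would have to be used efficiently, and your design favours this. Lactone supplies abundant crRNA, the wild-type matching region pairs strongly, and dCas9 binds and stabilises the duplex. Only a few complexes per cell are needed to occupy an appreciable share of the reporter promoters, and each can drive repeated transcription while fluorescent protein accumulates for 6 hours. With neither inducer, both RNAs are scarce, so far fewer complexes should form. Subtracting reporter-free cells removes autofluorescence but leaves this real expression in place.

For the expected-results section, I would write: "Output should be highest with both inputs and lowest with neither, with elevated output under lactone alone owing to basal tracrRNA transcription." Calculate the on/off ratio against the brighter single-input state, because that is what a downstream circuit must distinguish from on.

Include a strain lacking the tracrRNA gene, grown with lactone, to establish whether the extra signal comes from this leak. If the separation is too small, lower the tracrRNA cassette's copy number or weaken pairing by shortening the matching region or adding mismatches, then check that the two-input signal remains strong enough.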